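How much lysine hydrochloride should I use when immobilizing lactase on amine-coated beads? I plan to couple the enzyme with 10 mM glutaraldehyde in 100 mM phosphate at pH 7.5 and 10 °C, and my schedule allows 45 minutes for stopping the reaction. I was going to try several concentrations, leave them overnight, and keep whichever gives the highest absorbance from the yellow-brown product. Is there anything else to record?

**Best answer:** How dark these mixtures become and how quickly they get there are separate things, and an overnight reading can hide the difference. In protein-free 15 mM phosphate with 15 mM glutaraldehyde at pH 7.0 and 25 °C, lysine hydrochloride at 100–200 mM gives nearly the same color after a day. Yet color forms fastest near 50 mM, and more slowly at 200 mM than at 20 mM, because the salt that arrives with the lysine slows it.

That ranking isn't established for your colder, more concentrated buffer or your glutaraldehyde level, so record the early part of the reaction yourself.

1. Make up your buffer and glutaraldehyde without enzyme or beads. You need a clear solution in which absorbance follows the colored product.
2. Adjust the lysine hydrochloride stock to pH 7.5, so that changing the dose does not also change pH. Bring everything to 10 °C.
3. Start tubes at 20, 50, 100 and 200 mM, keeping final volumes and glutaraldehyde concentrations equal.
4. Start another at 50 mM with 150 mM NaCl, giving it as much chloride as the 200 mM tube. If it falls behind plain 50 mM, added salt slows the color in your system too.
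5. Read at 437 nm repeatedly during the first hour, including at 45 minutes, and subtract each tube's baseline.
6. Read again at 24 hours and check that the high doses have reached a shared absorbance. Treat that value as full conversion by assumption.
7. For each dose, calculate progress as the corrected 45-minute absorbance divided by that shared value. One minus progress is the color-based estimate of glutaraldehyde remaining.

When you move to the beads, add the 45 minutes to your reported coupling time, and try washing them as soon as it ends. Pick the concentration with the greatest progress at 45 minutes, even if another looks darker in the morning.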